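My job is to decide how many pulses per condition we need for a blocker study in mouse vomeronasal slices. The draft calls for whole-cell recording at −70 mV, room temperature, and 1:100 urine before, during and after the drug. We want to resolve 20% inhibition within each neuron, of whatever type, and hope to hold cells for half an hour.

I can't choose a replicate count without knowing how far the response stands above the background. When fixed noise rivals the change being sought, repeats are spent averaging it away, and precision improves only with their square root.

Urine gives about 3 pA here, so I'd be chasing 0.6 pA in noise of similar size. A handful of pulses would leave real inhibition unresolved, and a long series might outlast the cell.

I'll base the schedule on 10 nM 17β-estradiol 3,17-disulfate (E1050) instead. Responsive apical neurons give around 500 pA, an unexplained advantage that puts the block near 100 pA. The evidence is slim, so I'll verify that amplitude in our mice. Responders are about 12% at best and may be under 1%, which means booking screening days.

Repeated 5 s pulses in vehicle will give me the recovery interval, rundown and coefficient of variation (CV). I'll then choose n so that CV × √(2/n) stays below 0.07. If the CV is 0.10, that means five E1050 pulses per condition.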